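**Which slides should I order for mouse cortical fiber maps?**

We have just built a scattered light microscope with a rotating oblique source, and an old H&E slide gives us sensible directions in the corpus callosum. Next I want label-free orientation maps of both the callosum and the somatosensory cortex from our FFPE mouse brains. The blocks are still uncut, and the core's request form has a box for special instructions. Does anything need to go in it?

**Best answer:** Write "Cut at 5 µm, dry below the wax's melting point, and do not dewax, stain or apply mountant." Then scan the slides as delivered. Tissue in paraffin scatters strongly enough to reveal gray as well as white matter orientations. Xylene makes it nearly transparent, leaving the callosum readable and the cortex noisy, and H&E recovers the cortex only partially. Reset your exposure, since the H&E setting may saturate. The cortical gain has had little testing, so verify clear, opposing intensity peaks and agreement between adjacent sections before staining.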